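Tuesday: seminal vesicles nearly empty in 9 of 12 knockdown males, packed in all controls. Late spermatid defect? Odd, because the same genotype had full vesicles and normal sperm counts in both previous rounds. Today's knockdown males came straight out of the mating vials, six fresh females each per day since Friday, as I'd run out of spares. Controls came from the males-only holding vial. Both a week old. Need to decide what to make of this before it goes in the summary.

Most likely you've just run these males out of sperm. Six fresh females a day since Friday is enough to deplete the seminal vesicles, while the controls were storing sperm the whole time. Genotype and mating history are completely confounded, and both earlier rounds were normal, so today isn't evidence of a late spermatid defect.

To settle it:

1. If any mated knockdown males are left, keep them away from females for three days, then dissect. Refilled vesicles would point to depletion.

2. Recheck today's preps. Shrunken accessory glands would fit heavy mating. Scattered cones, disordered nuclear bundles or debris piled at the testis base would make a real defect more plausible. Larvae in the mating vials would confirm that they were transferring functional sperm.

3. Repeat with 12 to 15 males per genotype, collected as virgins, held without females for a week at the same temperature and scored blind. Full vesicles in both would close this. If the knockdowns are still empty, stain with phalloidin and DAPI to find the stage that fails.

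Slower sperm replacement could still hide in rested males. If that matters for the project, put both genotypes through the same mating schedule and compare vesicles after zero, one and three days of rest.

For the summary: "Knockdown males had full seminal vesicles and normal sperm counts in two rounds. A third round (9 of 12 nearly empty) is not interpretable because knockdown males were heavily mated and controls were not. Matched repeat pending."

Next time, set aside the dissection males, plus spares, before starting the matings.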